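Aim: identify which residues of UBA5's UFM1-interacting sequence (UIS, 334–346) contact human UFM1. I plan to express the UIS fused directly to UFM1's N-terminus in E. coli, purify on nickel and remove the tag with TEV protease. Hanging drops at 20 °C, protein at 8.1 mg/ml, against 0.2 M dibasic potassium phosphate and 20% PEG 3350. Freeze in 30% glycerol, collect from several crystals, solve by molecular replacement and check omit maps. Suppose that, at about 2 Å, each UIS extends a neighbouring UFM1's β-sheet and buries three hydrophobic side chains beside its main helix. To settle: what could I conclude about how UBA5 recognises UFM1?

The fusion keeps a short, probably weakly binding peptide at one-to-one stoichiometry and high concentration. Could the tether also dictate its pose? That would be a real risk if the UIS folded back onto its own UFM1, because with no added linker it might settle on whatever surface it could reach. Here it binds a neighbouring molecule, which is free to present any face as the crystal assembles. The covalent link does not hold those two partners in any particular orientation.

The character of the interface also counts. Extending a β-sheet requires a run of correctly aligned backbone hydrogen bonds, and burying three hydrophobic side chains requires complementary pockets in the same register. A tether is very unlikely to impose both, and this combination is a familiar way for ubiquitin-like proteins to recognise short motifs. Any local effect should be limited to the residue or two at the junction, around 346, so I would not read much into their exact conformation. The fusion gives me no good reason to doubt the core contacts.

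At about 2 Å, clear omit density should establish the peptide's direction and sequence register independently of the search model, and distinguish the buried side chains from the exposed ones. I can then list the backbone hydrogen bonds, the three anchor residues and the UFM1 residues lining their pockets. The structure identifies contacts without ranking their energetic contributions, which I could do afterwards by substituting each anchor and measuring binding.

I could conclude that UBA5's UIS recognises UFM1 as a short linear motif, adding a strand to UFM1's β-sheet and anchoring it with three hydrophobic side chains beside the main helix. Those three residues, together with the strand-pairing backbone, form the core of the contact I set out to identify.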